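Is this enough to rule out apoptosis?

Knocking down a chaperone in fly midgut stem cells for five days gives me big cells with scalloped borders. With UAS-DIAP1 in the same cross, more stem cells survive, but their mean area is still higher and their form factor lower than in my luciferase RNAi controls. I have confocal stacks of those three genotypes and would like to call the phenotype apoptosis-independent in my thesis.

Not yet, because you also need age-matched flies expressing DIAP1 without the chaperone RNAi. DIAP1 can produce big stem cells on its own, and scalloping tends to accompany size in any genotype. The evidence is thin, so check both in your stocks. Claim persistent enlargement only if knockdown plus DIAP1 exceeds that added control, and treat equal enlargement as undecided. If form factor declines with area, compare cells of similar size, counting each gut once. Extra scalloping over DIAP1 alone, at about the knockdown-only level, would argue against apoptosis being the main explanation.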